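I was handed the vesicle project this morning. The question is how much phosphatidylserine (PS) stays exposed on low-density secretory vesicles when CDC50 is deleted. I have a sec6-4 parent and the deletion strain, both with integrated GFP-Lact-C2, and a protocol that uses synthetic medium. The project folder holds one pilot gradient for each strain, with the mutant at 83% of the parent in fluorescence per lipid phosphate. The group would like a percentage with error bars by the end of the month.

I first need to know what zero PS looks like. Vesicles without it still fluoresce, perhaps at two-thirds of the parental level in synthetic medium. If that holds here, the pilot means that about half the exposed PS is gone. Repeating the two-strain comparison would only make a misleading ratio more precise. The background figure rests on little evidence, so I must measure ours.

1. I will add sec6-4 cho1Δ with the same probe to every run. This PS-free strain matters most, and it must share the others' medium. All three will get 1 mM ethanolamine.

2. I will try rich medium, where background should be lower, and check survival after the shift. If the mutant needs synthetic medium, every strain stays in it.

3. After two hours at 37 °C, I will lyse spheroplasts, clear at 13,000g, pellet at 100,000g and float the membranes through 15–30% Nycodenz. The buffers will contain 0.1 M NaCl, though salt will not eliminate the background.

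4. I will measure fluorescence and phospholipid phosphate across the gradient. I need a lipid peak that tracks Pma1 and is absent from unshifted cells, or I cannot use the assay. I will calculate fluorescence per phospholipid for that peak and its neighbours.

5. For each independent preparation, I will calculate (cdc50Δ − cho1Δ) / (parent − cho1Δ). Multiplied by 100, this is the percentage the group wants.

6. I will take error bars from those corrected values, expecting them to be wider, and test the mutant against both controls. A match with cho1Δ means no detectable exposed PS. Overlapping controls mean that the assay tells me nothing.

My write-up should say that equal background across strains and linearity above it are unproven assumptions. I also cannot separate reduced flipping from reduced PS supply until I have measured total PS in the vesicles.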